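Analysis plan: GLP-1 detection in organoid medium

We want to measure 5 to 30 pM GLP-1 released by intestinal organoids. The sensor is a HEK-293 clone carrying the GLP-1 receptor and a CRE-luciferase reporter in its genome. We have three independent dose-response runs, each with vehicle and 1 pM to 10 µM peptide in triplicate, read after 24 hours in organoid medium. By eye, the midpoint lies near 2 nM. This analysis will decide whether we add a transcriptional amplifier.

We will take these curves as a fair measure of the sensor's sensitivity. An EC50 can be far too high when the receptor is supplied by transient co-transfection, probably because plasmid copy number varies widely between cells. Such a sensor needs retesting after integration. Ours already has both parts integrated, and the clone tested is the one we will use, so the standard analysis applies.

1. We will fit each run to Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope.
2. We will confirm both plateaus and compare log EC50 across runs.
3. We will check whether responses across 5 to 30 pM are graded and exceed the vehicle mean plus three standard deviations.

With an EC50 of 2 nM and h = 1, even 30 pM would produce only about 1.5% of the response range. If the third check fails, we will build the amplifier. The final line will be verified with a receptor antagonist, in organoid medium and across passages.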